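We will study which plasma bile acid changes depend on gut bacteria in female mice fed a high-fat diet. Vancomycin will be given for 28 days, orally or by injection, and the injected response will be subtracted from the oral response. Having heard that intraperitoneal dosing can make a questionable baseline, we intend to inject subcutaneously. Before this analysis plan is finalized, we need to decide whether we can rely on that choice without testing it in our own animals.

**Decision.** No. Changing the route is a reasonable first thing to try, but subcutaneous vancomycin has not been shown to spare the gut in these mice. In male rats, repeated intraperitoneal doses lower plasma secondary bile acids and hippuric acid, partly resembling oral treatment. With the cause unknown, we cannot assume that another injection site avoids it. Any bacterial effect in the injected arm would be subtracted from the effect we want to measure.

**Groups.** We will include oral drug, oral vehicle, subcutaneous drug, subcutaneous vehicle and untreated mice, all on the same diet.

**Fecal testing.** We will collect feces from both subcutaneous groups before the first dose and around day 7. We will assay vancomycin and add 16S sequencing and fecal bile acids. The drug assay takes priority, because an antibiotic can alter plasma markers with little visible change in sequencing profiles.

**Plasma.** We will sample on days 7, 14 and 28, a day after the latest dose, under the same feeding conditions in all groups. Each result will become log10(value / same-day median of this study's untreated mice). We will fit treatment and day as fixed effects and mouse as a random effect, then contrast each drug arm with its vehicle.

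**Interpretation.** Neither cholic acid nor taurocholic acid will support a conclusion alone, as both can vary widely among controls. An absent rise in taurine-conjugated primary bile acids will not count as clearance for the route. We will examine kidney injury markers before attributing any fall in hippuric acid to bacteria.

**Use of the injected arm.**

1. If feces contain drug or bacterial readouts shift, we will try another route and verify it in the same way.
2. If neither happens, we will subtract provisionally, repeat the fecal tests on day 28, and investigate host causes of any injected response.
3. If feces cannot be tested, or no route passes, we will present each arm against its own vehicle without subtracting.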